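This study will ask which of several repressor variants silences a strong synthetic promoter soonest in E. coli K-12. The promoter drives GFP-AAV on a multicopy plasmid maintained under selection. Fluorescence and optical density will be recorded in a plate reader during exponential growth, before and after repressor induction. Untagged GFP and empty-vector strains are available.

We first considered whether the degradation tag could cost us the signal. That risk arises when a tag chosen from plasmid data is used at single copy, where AAV can make even a strong promoter undetectable. ASV is then the better starting point, particularly for tag-sensitive mNeonGreen. Our reporter is GFP on a multicopy plasmid, the setting behind most published half-lives, so we will retain AAV.

We will subtract medium blanks, divide fluorescence by optical density, and remove the autofluorescence measured in the empty-vector strain. Each induced culture will be expressed relative to its uninduced partner. Variants will be ranked by the time this ratio takes to halve, with uncertainty estimated from independent cultures. These times include reporter turnover and will be interpreted comparatively.

Since tag performance is inconsistent across laboratories, we will verify turnover in our construct. After confirming drug sensitivity, we will add chloramphenicol and spectinomycin, read every ten minutes for three hours, and report when the corrected tagged-to-untagged ratio halves.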